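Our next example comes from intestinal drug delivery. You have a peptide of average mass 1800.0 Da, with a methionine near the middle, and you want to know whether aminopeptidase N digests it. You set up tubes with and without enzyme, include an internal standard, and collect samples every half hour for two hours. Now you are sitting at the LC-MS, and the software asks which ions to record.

Your signal comes from molecules that land in a narrow mass window. Cutting takes them out of that window, but so does adding oxygen to methionine. In two hours, something approaching half your peptide can leave by that second route with every peptide bond still in place. Watch one window and you will call that digestion.

So scan your first and last samples, and give each full-length form a window. At charge three, you want 601.0 for the original, 606.3 for one extra oxygen and 611.7 for two. Look earlier in the chromatogram for the sulfoxide. Now add the areas together and divide by the internal standard area. That ratio, as a percentage of its starting value, tells you what remains uncut, assuming the forms respond similarly.

Couldn't you just subtract the loss in the tube without enzyme? Unfortunately, the enzyme preparation itself may affect oxidation. We have little evidence about when or why, so measure it in every sample.

Conclude that you have digestion when the sum drops and fragments rise.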